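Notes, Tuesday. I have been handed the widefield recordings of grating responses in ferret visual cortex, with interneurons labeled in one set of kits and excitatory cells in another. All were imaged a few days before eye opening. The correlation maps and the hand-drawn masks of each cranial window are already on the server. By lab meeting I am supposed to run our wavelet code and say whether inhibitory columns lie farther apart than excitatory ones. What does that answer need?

I should fill every kit's mask with one constant value and fit that exactly as I fit its data. The code can return a convincing spacing without columns, apparently from the mask's edges, so agreement between kits won't reassure me. If it removes the mean, I'll use a smooth, nonperiodic falloff with matched noise instead.

Then I'll test real against null wavelengths, paired by kit, within each cell type. I'll compare the types only if both differ from their nulls and show repeating patches. For a group that fails, my slide will say "spacing not established," which leaves open whether columns exist.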